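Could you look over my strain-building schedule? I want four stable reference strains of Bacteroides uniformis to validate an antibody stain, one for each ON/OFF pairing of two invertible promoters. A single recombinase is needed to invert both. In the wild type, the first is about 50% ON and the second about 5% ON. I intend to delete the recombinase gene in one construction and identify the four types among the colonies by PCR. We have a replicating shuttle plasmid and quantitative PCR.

Allow for several independent constructions, and type a few mutants from each by orientation-specific PCR. In Bacteroides fragilis YCH46, removing the recombinase BF2766 freezes two promoters and can return only one pairing. If your species does likewise, one construction would leave you three standards short.

Keep whatever pairings you find, and screen further lineages for common ones if lineages differ. If all match or a rare pairing is missing, try restoring the gene temporarily. That yields all four in YCH46, although it is not established for B. uniformis.

Put the gene on your plasmid, without integration, in one confirmed mutant. Grow under selection until both orientations of each promoter appear. Passage several separate cultures without antibiotic, plate, and type about 30 sensitive clones.

For a missing pairing, measure its two orientations' frequencies in those cultures by quantitative PCR and multiply them to estimate p roughly. A 95% chance of recovery takes ln(0.05)/ln(1 − p) independent clones, about 30 at 10% or 600 at 0.5%.

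Restreak your candidates, and bank those that lack plasmid and gene and hold their orientations through passage.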